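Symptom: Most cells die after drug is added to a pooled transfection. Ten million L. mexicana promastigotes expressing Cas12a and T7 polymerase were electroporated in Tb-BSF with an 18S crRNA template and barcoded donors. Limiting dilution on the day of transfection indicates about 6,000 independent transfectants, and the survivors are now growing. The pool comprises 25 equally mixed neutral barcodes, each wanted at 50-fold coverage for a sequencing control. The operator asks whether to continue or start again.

Counts like this arise because only about one cell in 1,400–2,000 becomes a transfectant in Tb-BSF, even with cutting, and selection kills the rest. That yield is inadequate for libraries needing millions of founders, which require the roughly 20-fold gain of the Lonza Basic Parasite kit and 10⁸ cells per cuvette. Here, 25 barcodes at 50-fold coverage require only 1,250 founders, and the pool has nearly five times that. Continue with this culture. Passage at 10⁷/mL, carry well over 1,250 viable transfectants, and confirm barcode representation by sequencing.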